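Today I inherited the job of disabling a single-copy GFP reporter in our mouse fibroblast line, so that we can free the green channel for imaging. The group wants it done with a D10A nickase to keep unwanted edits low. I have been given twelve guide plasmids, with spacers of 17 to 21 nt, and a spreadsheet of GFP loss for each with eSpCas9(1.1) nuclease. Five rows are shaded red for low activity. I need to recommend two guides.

The red rows have to stay in. That spreadsheet measures cutting by both HNH and RuvC, while my editor will use only HNH at two sites. A poor cutter can work well in a pair, perhaps because RuvC no longer matters or because its partner compensates. I won't exclude long or short spacers either.

First, I'll fix the enzyme, since I must screen with the one I will use. eSpCas9(1.1)-D10A combines good activity with good mismatch discrimination.

Second, I'll map all twelve guides and write down every opposite-strand, PAM-out pair up to about 100 bp apart. Each guide gets several partners where possible, including a strong one for each red row. Guides with an extra 5′ G stay, though I can't assume a mismatched G will behave like a matched one.

Third, I'll transfect those pairs with the nickase and a red fluorescent marker in three independent replicates. I need a non-targeting control and each guide alone, with total DNA held constant. The lone guides should cause little GFP loss, so they serve only as controls.

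Fourth, I'll measure the marker around day 3 and GFP around day 10. Each well's score is (GFP-negative fraction − non-targeting background) / transfected fraction.

Fifth, I'll rank pairs, judging ties from replicate scatter. A guide goes only if all its pairs clearly trail. Should every pair be weak, I'll compare ordinary D10A or Sniper-Cas9-D10A before redesigning. Sniper is more tolerant of truncated guides, at some cost in specificity.

Finally, I'll repeat the leaders and sequence amplicons spanning both nicks. I expect mainly deletions, which may bridge close nicks or cluster at one of two distant ones. I'll recommend the best reproducible pair, with predicted off-targets as the tiebreaker.

The evidence comes from plasmid transfections at a few targets in human cells, so I can't promise rescue in mouse fibroblasts. My own plate will be the check.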